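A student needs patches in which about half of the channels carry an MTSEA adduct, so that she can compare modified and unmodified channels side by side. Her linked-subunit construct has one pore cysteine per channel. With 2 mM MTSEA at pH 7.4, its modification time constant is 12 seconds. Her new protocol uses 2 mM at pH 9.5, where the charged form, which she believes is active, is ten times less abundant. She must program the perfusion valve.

Question 1. Half labeling takes 0.69 time constants. Why might 0.69 × 120 seconds, or 83 seconds, be a poor setting?

Answer. It assumes that rate is proportional to concentration. Millimolar reagent can nearly saturate modification, apparently because the cysteine becomes exposed only slowly. Her time constant might merely double, in which case 83 seconds would label almost every channel.

Question 2. Should she instead expect faster labeling, since alkali produces more thiolate?

Answer. She cannot count on it, because quicker chemistry barely helps when exposure is limiting. A provisional time constant is 24 seconds, giving a 17-second pulse. The twofold estimate has little evidence behind it and needs checking at her site.

Question 3. How does she obtain a dependable setting?

Answer. She measures τ at 2 and 0.1 mM at both pH values, using rundown-corrected inhibition after washout and an intracellular cysteine scavenger. Taking the charged fraction as 1/(1 + 10^(pH − 8.5)), she plots τ against 1/C separately for charged and neutral reagent, with free intercepts. She chooses the form that ranks all conditions along one rising line, reads off τ for her solution, and multiplies it by 0.69.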